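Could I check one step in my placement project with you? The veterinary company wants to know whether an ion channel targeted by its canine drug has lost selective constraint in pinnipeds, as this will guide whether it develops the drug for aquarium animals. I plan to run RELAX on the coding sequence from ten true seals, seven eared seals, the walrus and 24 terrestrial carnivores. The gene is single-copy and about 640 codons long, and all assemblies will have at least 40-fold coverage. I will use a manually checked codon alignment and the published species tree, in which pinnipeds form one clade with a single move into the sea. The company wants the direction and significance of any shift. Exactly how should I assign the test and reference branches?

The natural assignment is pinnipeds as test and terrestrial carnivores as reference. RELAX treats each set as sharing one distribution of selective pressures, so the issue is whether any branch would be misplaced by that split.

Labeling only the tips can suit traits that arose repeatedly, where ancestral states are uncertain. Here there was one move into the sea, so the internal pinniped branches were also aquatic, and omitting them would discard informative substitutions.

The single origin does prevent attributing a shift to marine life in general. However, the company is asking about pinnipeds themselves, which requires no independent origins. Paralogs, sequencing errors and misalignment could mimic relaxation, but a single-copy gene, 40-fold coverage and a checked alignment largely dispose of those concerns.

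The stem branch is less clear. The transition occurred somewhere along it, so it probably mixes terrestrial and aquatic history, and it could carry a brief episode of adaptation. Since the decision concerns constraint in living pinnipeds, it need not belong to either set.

Do the remaining pinniped branches belong in one set? A single origin makes them all aquatic, but true seals and eared seals have evolved separately for millions of years since. If constraint weakened in one family and tightened in the other, a shared K could sit near 1 or follow the stronger signal. The company could then receive a significant result with the wrong direction for the animals it treats.

Run RELAX once with true seals as test and once with eared seals as test, including each family's terminal and internal branches. In both, explicitly select the same terrestrial tips and their wholly terrestrial ancestors as reference. Leave all other pinniped branches, including the walrus and the stem, unclassified.

Report each K with its confidence interval and a p-value corrected for two tests. Values below 1 indicate relaxation and values above 1 intensification. Add a pooled summary only if the directions agree. Splitting costs power, so treat a nonsignificant result as inconclusive, and note that neither run speaks for the walrus.

Confidence in this design is high, although nothing given predicts whether the families will differ.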